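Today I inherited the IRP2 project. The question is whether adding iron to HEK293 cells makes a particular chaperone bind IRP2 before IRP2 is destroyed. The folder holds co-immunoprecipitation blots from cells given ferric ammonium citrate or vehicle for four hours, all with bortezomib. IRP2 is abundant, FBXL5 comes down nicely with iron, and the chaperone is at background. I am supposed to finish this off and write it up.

Blots like these arise when someone blocks the proteasome to keep a vanishing bait visible. That can boost one partner and weaken another, so FBXL5 cannot vouch for the missing chaperone. How often this happens is unknown, and the evidence is sparse. I'll use a drug-free time course to choose a short iron treatment, scale up the cells, and compare iron with vehicle, both with and without bortezomib. My readout will be chaperone signal minus background, divided by precipitated IRP2. Meanwhile, my draft can say only that binding was undetected in proteasome-inhibited cells.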